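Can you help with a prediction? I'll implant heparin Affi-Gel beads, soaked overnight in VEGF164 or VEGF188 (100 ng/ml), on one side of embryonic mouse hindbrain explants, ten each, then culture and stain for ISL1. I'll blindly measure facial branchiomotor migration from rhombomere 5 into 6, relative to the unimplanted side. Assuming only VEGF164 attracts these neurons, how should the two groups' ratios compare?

The readout responds to the position of ISL1-positive cell bodies. Other hindbrain motor neurons also express ISL1, but the facial branchiomotor stream is recognisable by its route from rhombomere 4 through 5 into 6. Dividing by the unimplanted side removes most variation in embryonic stage and explant health, leaving the effects of the bead and its cargo.

The bead itself could matter, since implantation disturbs tissue and heparin can collect endogenous factors. If neither protein attracted the neurons, any such effect should move both groups' ratios away from one by a similar amount. To erase the predicted difference, it would have to pull the neurons so strongly that VEGF164 added nothing. That is unlikely for a small bead that mainly binds factors already present, compared with one preloaded to release an attractant. Both groups receive the same beads and surgery, so a shared effect would not create a difference between them. Buffer-soaked beads would establish the exact baseline, but the comparison does not depend on them.

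Delivery could also differ, because VEGF188 binds heparin more tightly and may spread less far from the bead. Under the stated assumption, this changes nothing, as an unreleased protein and a non-attractive one both give baseline migration. It does mean that a negative result alone would not prove that VEGF188 lacks attractant activity.

With beads placed consistently so that attraction draws cells along the measured route, the VEGF164 group should have a mean implanted-to-unimplanted ratio above one, reflecting further migration into rhombomere 6. The VEGF188 group should sit near one, with both sides migrating normally. The VEGF164 ratios should therefore be higher, probably with some overlap between individual explants, although the size of the increase cannot be predicted from the soaking concentration.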